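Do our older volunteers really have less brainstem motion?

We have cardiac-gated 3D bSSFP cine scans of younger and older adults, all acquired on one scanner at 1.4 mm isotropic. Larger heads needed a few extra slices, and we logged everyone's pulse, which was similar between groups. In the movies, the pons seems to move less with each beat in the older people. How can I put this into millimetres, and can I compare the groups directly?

Yes, you can compare them directly, using phase-based optical flow. Voxel size becomes a concern when scans differ in resolution or are coarser than about 1.8 mm. Displacement can then be inflated, possibly because brightness changes in voxels mixing tissue and cerebrospinal fluid are read as movement. All your scans were acquired at 1.4 mm, so the standard procedure applies.

1. Pad the images to one matrix size, since the matrix determines the filters. Do this in image space, which preserves your voxel spacing.
2. Decompose every frame with a six-orientation complex steerable pyramid. Each response R has amplitude A and phase φ.
3. Repeat the cardiac cycle five times, then filter the phase changes Δφ to keep heart rate harmonics one to four.
4. Calculate ∇φ = Im(conj(R)∇R)/A². Demodulate R before differentiating numerically, and restore the carrier term analytically.
5. Find the displacement u that minimizes Σ W·A²(∇φ·u − Δφ)², summing over orientations, the two finest levels and a Gaussian window W. Begin with σ = 6 mm, about 4.3 of your voxels.
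6. Amplify each level and temporal band separately, and keep those showing coherent motion. Raise σ until the field stabilizes, then use those settings for everybody.
7. Multiply u by 1.4 to obtain millimetres. Mask anything moving more than 1.5 voxels, or 2.1 mm, because the linear approximation fails there. Look especially at the basilar artery, just in front of the pons.
8. Inspect the raw movies for global flicker. Heart rate can also alter amplitudes, but yours is already similar between groups.

Then take each person's peak pontine displacement and run your ordinary group comparison, with no adjustment for resolution. Report the values as apparent displacement, and check their absolute size against DENSE or time-integrated phase-contrast velocities.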